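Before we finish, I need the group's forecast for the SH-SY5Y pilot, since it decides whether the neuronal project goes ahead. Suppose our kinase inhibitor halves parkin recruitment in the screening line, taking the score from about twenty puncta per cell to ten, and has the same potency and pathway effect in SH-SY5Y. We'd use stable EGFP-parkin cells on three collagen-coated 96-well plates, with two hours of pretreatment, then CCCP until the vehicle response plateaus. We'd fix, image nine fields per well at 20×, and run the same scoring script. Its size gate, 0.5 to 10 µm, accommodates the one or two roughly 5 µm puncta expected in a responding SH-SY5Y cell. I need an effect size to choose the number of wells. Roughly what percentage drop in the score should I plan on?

Carrying over 50% requires the score to track recruitment in the same way in both lines. Potency and pathway effect are equal by your assumption, so those are not the concern. Stable EGFP-parkin removes dependence on endogenous parkin levels, and 5 µm objects are easily resolved at 20× and sit within your gate, so detecting the vehicle response should be fine.

What changes is the meaning of a punctum. With twenty per cell, the count can fall in steps as individual sites drop below threshold. One or two objects of 5 µm are much more likely to be clusters of many mitochondria. Put half as much parkin on such a cluster and you will probably get a dimmer or smaller object that still counts as one. Even halving its projected area only takes the diameter from 5 to about 3.5 µm, comfortably inside the gate. The inhibitor could therefore work just as well while the count hardly moves.

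The score would fall substantially if inhibition made half the cells fail to respond at all, or pushed their clusters below the intensity threshold. I can't exclude that, but nothing given points to an all-or-none effect, and large concentrations of EGFP-parkin should usually remain detectable at half strength. Reading at the vehicle plateau also gives slower cells a chance to form a countable cluster. Incomplete clustering could even split one object into several and raise the score.

Would more wells rescue it? They would narrow the uncertainty around a small change, but the count would still be a poor measure of recruitment, and you would risk cancelling the neuronal project over an active compound.

My forecast is little or no drop, roughly 0 to 10%, so plan on about zero for this score. I am fairly confident it will fall well short of 50%, and less sure of the exact range. Make the fraction of each cell's EGFP-parkin fluorescence in puncta your deciding measurement, and use vehicle and inhibitor wells on the first plate to estimate its effect and variance before choosing well numbers for the other two.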